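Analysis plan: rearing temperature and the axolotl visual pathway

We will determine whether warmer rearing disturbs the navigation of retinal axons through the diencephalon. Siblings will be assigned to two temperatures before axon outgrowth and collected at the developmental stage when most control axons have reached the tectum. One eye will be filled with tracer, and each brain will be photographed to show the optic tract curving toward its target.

The natural first choice is to score curvature and tectal arrival, but both can remain normal when only some axons clear the bend and the rest stop. Our primary outcome will therefore be maximum tract width beyond the bend divided by width at the bend. A blinded observer will measure perpendicular to the tract in all well-filled specimens, regardless of arrival, using boundaries fixed in controls. Values below those of control siblings will suggest stalling. Because this measure rests on one Xenopus turn, we will first check its consistency in normally reared axolotls.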